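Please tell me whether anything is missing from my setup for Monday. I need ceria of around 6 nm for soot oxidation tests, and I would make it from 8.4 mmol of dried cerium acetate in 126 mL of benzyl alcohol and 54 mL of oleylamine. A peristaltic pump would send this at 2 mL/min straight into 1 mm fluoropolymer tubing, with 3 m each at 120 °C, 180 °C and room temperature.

That ceria feed blocks hot tubing when pumped by itself, but it flows freely when water goes in with it. What you are missing is therefore a water line. Join one through an unheated T-fitting before the heaters and set it to 1.5 mL/min, leaving the precursor at 2 mL/min. The method works with the water boiling, so keep your temperatures. Clamp the outlet in a vented receiver behind a shield in the hood. Your 180 mL falls inside the established range of about 200 mL, so run it all with water on Monday.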